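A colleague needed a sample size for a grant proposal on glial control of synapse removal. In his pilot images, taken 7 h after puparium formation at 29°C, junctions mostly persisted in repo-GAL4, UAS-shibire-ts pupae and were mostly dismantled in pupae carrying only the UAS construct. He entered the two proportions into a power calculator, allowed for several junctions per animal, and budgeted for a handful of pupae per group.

The calculation depends on an effect size that this pilot cannot supply. His groups differ in the driver chromosome as well as in shibire expression, and repo-GAL4 unaided can leave upwards of half the junctions standing. The budget may therefore be designed to detect a property of the stock.

He should repeat the pilot with driver × background strain added, raising all three genotypes at 18°C and shifting them together as white prepupae. The calculator should receive the experimental proportion and whichever control proportion is higher. He should not borrow a baseline, because little is known about how it varies between laboratories.

The correction could be large. Required numbers scale roughly with the inverse square of the difference, so an effect one-third as big needs on the order of ten times as many animals. If the driver proves harmless, his estimate can stay. If it arrests most junctions, he should budget for backcrossing or a replacement driver, itself tested alone, because no sample size creates more room between the baseline and complete arrest.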